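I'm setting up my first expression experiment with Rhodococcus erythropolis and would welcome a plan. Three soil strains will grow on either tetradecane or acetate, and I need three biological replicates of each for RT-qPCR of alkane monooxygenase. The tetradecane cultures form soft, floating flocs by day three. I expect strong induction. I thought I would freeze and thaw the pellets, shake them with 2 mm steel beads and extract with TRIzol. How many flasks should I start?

Change the extraction before counting flasks, because that route would probably cost you most of your samples. Freeze-thawing does little to these cells, and whatever steel beads release is usually broken.

Instead, take roughly 10 mg of wet biomass and pipette off every drop. Soft alkane flocs need no washing. Give each pellet a full hour at 37 °C in 100 µL of detergent-free lysozyme at 40 mg/mL. Keep that dose, since a brief treatment at 2 mg/mL can fail entirely. Next add silica kit lysis buffer and purify on the column. Leave TRIzol out, as it performs poorly after digestion.

Follow with DNase and no-RT controls. You want A260/280 above 1.8, A260/230 of at least 2.0, and two sharp ribosomal bands.

Pilot both carbon sources to estimate your success rate, p. With independent failures, four flasks supply at least three good extracts with probability p⁴ + 4p³(1 − p), about 95% when p is 0.9. That means 24 flasks for your six combinations. Start 30 if p is closer to 0.8.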